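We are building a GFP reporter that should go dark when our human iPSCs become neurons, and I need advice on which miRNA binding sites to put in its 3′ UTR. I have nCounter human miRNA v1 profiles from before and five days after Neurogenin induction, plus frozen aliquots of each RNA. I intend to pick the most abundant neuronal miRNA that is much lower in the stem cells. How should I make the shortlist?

Measure miR-124 by qRT-PCR before ordering constructs. It can dominate induced neurons yet go undetected by v1, so your best candidate could be at the bottom of the table.

1. Assay your aliquots for miR-124 and any other expected miRNAs with absent or background counts. Include at least two anchors that both platforms measure well, such as miR-96 and miR-302a, and a few other detected miRNAs.
2. Normalize the panel to its positive controls, and check its fold changes against 5S-referenced ΔΔCq.
3. In each sample, estimate a missed miRNA as anchor counts × 2^(anchor Cq − target Cq). Average over anchors that are well above background there.
4. Substitute these values, flag them as qPCR-derived, and recalculate all shares and ranks. Check that the winner holds with each anchor separately.
5. Shortlist from the corrected tables for both days, because overlooked miR-124 in the stem cells could dim your reporter early.

The estimates are approximate without synthetic standards. The detection gap is also only thinly documented, but you can test it by putting synthetic miR-124 through the panel.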